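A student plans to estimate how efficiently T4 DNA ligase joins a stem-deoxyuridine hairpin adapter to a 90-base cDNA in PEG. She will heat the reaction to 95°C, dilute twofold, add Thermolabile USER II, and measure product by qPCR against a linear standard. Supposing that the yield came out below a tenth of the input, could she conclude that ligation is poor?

Her measurement relies on a second enzyme acting in an unpurified mixture. Substances already present can restrain an enzyme, making plentiful substrate look scarce or resistant. A protease, for instance, digests blood plasma less completely until small solutes have been dialysed away.

Here the hairpin must be opened to amplify well, whereas the linear standard needs no opening. Any failure of USER II would therefore be charged to the ligase, and she might abandon a good ligation.

She could not draw that conclusion. USER II opens only about 10% of product in such a heated reaction, despite cutting about 97% of free adapter in ligation buffer. The reason is probably carryover, though the component is unknown. She should keep the deoxyuridine in the stem, where it cuts better than in the loop, column-purify, and digest in fresh CutSmart with 2 units for 15 minutes at 37°C. Recovery should be about 91% and cleavage about 86%. After measuring both with model oligonucleotides, she should divide her yield by their product, roughly 0.78.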